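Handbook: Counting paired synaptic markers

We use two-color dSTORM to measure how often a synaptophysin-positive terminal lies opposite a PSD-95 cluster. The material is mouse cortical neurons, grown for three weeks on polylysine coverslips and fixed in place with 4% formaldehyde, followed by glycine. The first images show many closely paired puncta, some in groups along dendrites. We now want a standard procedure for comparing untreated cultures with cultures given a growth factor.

Keep the formaldehyde protocol. Formaldehyde creates false pairs when synaptosomes are fixed in suspension, where unrelated particles can meet and become crosslinked. That situation calls for the crosslinker EGS and capture on positively charged glass. These neurons are attached to coverslips when fixed, so their terminals cannot drift together.

1. Fix both groups in place for the same time, because fixation affects staining intensity.
2. Rinse and treat with glycine as usual to reduce background from residual aldehyde.
3. Permeabilize, block and stain the coverslips together, so that antibody access is comparable. Include a control without primary antibodies to reveal nonspecific secondary binding.
4. Align the two channels with multicolor beads, since an offset changes apparent distances.
5. Choose fields without knowing the treatment, and apply one distance criterion throughout to keep scoring unbiased. Retain resolvable puncta that lie in groups, because dendrites normally carry neighboring synapses.
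6. Calculate the paired fraction as terminals with a PSD-95 partner divided by all terminals scored. Summarize by independent culture, because puncta on one coverslip are not independent replicates.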